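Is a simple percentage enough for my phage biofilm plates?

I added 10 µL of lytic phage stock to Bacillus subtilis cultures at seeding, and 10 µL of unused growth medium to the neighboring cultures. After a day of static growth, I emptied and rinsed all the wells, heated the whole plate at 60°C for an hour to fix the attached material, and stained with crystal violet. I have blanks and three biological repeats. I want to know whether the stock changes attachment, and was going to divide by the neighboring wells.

Dividing by those wells is correct. Subtract the blank, average each group within a repeat, and work out 100 × (treated − medium) / medium. Summarize the three resulting percentages, with positive numbers indicating more attachment and negative numbers indicating less.

Heat becomes a concern in phage assays when someone inactivates a portion of the stock, adds it to living cultures, and uses those cultures as the reference. The bacteria may build extra biofilm in response, which can conceal an increase caused by live phage or overstate a decrease. Not every lab sees this, so anyone using that design should check the inactivated stock against medium alone.

In your protocol, the reference cultures grew with nothing added but unused medium. The heating came after growth had ended and the liquid had been removed, and it applied equally to every well. No culture ever grew in the presence of heated stock, so you have nothing to adjust. Label the result as the change in attached biomass produced by your phage preparation.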